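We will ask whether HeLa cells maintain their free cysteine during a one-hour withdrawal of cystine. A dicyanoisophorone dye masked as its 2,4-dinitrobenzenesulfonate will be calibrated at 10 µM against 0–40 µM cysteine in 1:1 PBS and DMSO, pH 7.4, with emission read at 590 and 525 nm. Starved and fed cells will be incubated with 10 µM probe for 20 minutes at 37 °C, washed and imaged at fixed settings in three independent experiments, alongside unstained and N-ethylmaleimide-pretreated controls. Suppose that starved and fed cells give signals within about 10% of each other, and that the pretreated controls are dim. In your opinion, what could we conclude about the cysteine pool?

Let's follow the cell first. When cystine disappears, its small cysteine pool, roughly tens to a couple of hundred micromolar, keeps being spent on protein and glutathione synthesis. It could fall within minutes, although glutathione and protein breakdown may replenish it. Glutathione itself starts at several millimolar and turns over in hours, so most remains after one hour.

Now we follow the probe inside. Its dinitrobenzenesulfonate mask is removed by thiolate attack, with no step requiring cysteine's neighbouring amine. Cysteine may react a few times faster, but the probe meets roughly ten to a hundred times more glutathione, plus protein thiols, and glutathione transferases may accelerate unmasking. For cysteine to dominate, we would need selectivity well beyond that excess, which this chemistry is unlikely to provide. Our cysteine-only calibration in half DMSO doesn't test this, and N-ethylmaleimide blocks all these thiols, so dim controls show only thiol dependence.

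The cell also spends 20 minutes in loading solution. If that contains cystine, starved cells refill; if it is plain buffer, fed cells begin starving. Either narrows the difference.

So we cannot conclude that cysteine was maintained. The similar signals most likely reflect a largely unchanged glutathione-dominated thiol pool, and cysteine could have fallen severalfold unnoticed. We should test the probe against 1–10 mM glutathione and keep each group in its own medium during loading. To answer the original question, we should quench cells rapidly at one hour, trap thiols with N-ethylmaleimide, and measure cysteine and glutathione separately by LC-MS.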